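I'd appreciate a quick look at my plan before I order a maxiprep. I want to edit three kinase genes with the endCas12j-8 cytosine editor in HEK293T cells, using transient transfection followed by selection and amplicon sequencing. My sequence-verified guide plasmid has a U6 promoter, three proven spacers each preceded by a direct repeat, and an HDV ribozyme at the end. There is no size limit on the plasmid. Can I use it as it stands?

Your editing percentages will come from pooled alleles in the selected cells, with each site reporting how well its guide directed the editor there. With the layout you describe, expect values about as high as three separate guides would give.

The usual trouble comes earlier, at the design stage. Knowing that Cas12j relies on RuvC for array processing in vitro, people assume a dead editor needs cleavage elements around each guide, and they build something needlessly elaborate. In transfected HEK293T cells, direct repeats between the spacers suffice for this editor, and even the final ribozyme is dispensable. Someone starting a compact construct should therefore begin with the bare array.

You already have a finished plasmid, and its length doesn't matter. Deleting the ribozyme would take another round of cloning to save space you don't need, and it isn't settled whether deletion lowers efficiency.

Cotransfect your plasmid with the editor, select as usual, and calculate the fraction of reads converted at each kinase's target base. Keep the ribozyme and order the maxiprep.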